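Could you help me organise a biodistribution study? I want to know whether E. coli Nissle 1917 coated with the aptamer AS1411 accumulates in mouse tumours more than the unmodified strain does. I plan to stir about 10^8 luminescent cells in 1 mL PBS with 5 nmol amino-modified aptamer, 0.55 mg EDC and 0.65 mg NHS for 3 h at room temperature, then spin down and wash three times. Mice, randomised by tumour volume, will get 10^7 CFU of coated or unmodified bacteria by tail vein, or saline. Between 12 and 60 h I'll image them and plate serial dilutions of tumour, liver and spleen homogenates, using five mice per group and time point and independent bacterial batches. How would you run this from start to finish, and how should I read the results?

Let's imagine we got the wrong answer despite clean saline controls. Could coating have killed part of the inoculum? We have roughly 3 mM EDC, 6 mM NHS and 5 μM aptamer. That is mild treatment in PBS, where EDC is relatively inefficient, and surface DNA isn't inherently bactericidal. Hiding a twofold gain would require losing about half the effective dose. That seems unlikely, and dosing by CFU measured after coating removes killing as a bias.

Could we have injected bare cells? Coupling will be inefficient, but we offer about 30 million aptamers per cell, so even 0.01% attachment gives thousands each. A fluorescent aptamer and flow cytometry will check this. Finally, any gain might reflect altered surface chemistry. That wouldn't invalidate our comparison, although claiming nucleolin targeting would need an arm coated with control DNA.

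To run it, we first confirm coating, viability and light output per CFU in a pilot. We grow tumours to roughly 100–200 mm³ and randomise. Each bacterial batch is split, with half coated and half stirred and washed identically in PBS. We inject 10^7 CFU in 100 μL and back-plate both inocula. At, say, 12, 36 and 60 h, we image, euthanise, and aseptically weigh, homogenise and plate the tissues. That takes 45 mice, monitored against humane endpoints.

The plan should answer your question. We compare log CFU per gram of tumour, alongside tumour-to-liver and tumour-to-spleen ratios, treating imaging as support because light depends on depth and oxygen. Higher tumour counts and ratios mean preferential accumulation, whereas increases everywhere suggest slower clearance. Division dilutes the coat, so 12 h best reflects delivery, and later convergence wouldn't cancel an early advantage. Similar counts throughout, with coating confirmed, mean no detectable benefit.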